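A gel lane with no usable bands can represent a factory's most persistent Listeria innocua strain. Some clones yield a DNA fingerprint with the enzyme AscI but none with ApaI, perhaps because methylation prevents cutting. A database requiring both omits them, and understates persistence. Any compulsory criterion can erase a whole class of real cases in this way.

**Worked case**

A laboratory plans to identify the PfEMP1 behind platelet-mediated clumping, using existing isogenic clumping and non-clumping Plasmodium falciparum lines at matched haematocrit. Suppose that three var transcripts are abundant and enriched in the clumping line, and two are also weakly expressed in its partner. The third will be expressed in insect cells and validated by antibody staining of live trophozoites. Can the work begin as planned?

Two candidates face rejection on a property that a true positive need not have, so any error will go unseen. Exclusivity here acts as the compulsory ApaI pattern, and the weakly shared variants as the omitted clones. The third could receive credit by default. Unlike bacterial isolates, however, the rescued candidates must still prove their function.

In rosetting parasites, an exclusive variant can stain nearly every mature infected cell while being a passenger, apparently displayed together with the adhesin. Whether clumping lines behave similarly needs checking. The laboratory should first widen its plan to express head domains from all three variants in parallel, measure their binding to platelets, and compare antibodies against each with irrelevant IgG for inhibition of clumping. The responsible variant should pass these tests as well as staining.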